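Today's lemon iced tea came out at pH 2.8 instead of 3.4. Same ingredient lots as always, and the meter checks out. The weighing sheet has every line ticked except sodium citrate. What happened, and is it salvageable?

The sodium citrate was almost certainly left out. It buffers the citric acid, and without it the usual acid dose can easily give pH 2.8. The batch should be salvageable if it is still in the tank, since the lower pH mainly makes it taste sharper and is not in itself a safety problem.

Confirm it on the bench before touching the tank:

- Take a measured litre and add the recipe amount of citrate for that volume. If the pH comes to about 3.4 and it tastes right, you have both the diagnosis and the fix.
- If it overshoots, some citrate probably went in. Add smaller portions to a fresh litre to find the amount missing.
- If it stays low, compare titratable acidity and Brix with a good batch. Missing citrate barely changes titratable acidity, so a high result points to extra acid, or too little water if Brix is also high.

To correct the tank, scale the bench dose to the volume actually remaining. Dissolve the citrate in a little process water, add about three quarters, and mix for 10 to 15 minutes. Check the pH, then add the rest in steps until samples from the top and bottom both read on target. Take care not to overshoot, because your preservative or heat process depends on staying within the pH specification. Finish with the usual Brix, taste and appearance checks, as tea can develop haze at low pH. Diluting with water would barely shift the pH and would spoil the flavour.

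If it has already been pasteurised, it will need that step again after the addition. If it is bottled, put it on hold and have QA weigh rework against disposal, since it is out of specification and may no longer match the ingredient list.

Record the correction as a deviation, and look around the weighing area for an unused portion of citrate so it doesn't end up in tomorrow's batch.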